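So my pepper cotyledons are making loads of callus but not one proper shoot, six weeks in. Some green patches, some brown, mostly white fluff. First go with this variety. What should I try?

My first guess is too much auxin relative to cytokinin, especially if you're using NAA or 2,4-D. White fluff rarely makes shoots, so start fresh explants on MS with 5 mg/L BA and 0.3 to 0.5 mg/L IAA, at 25°C with 16 hours of light. Use cotyledons from seedlings 10 to 14 days old, keep the petiole end, where buds usually form, and transfer every two to three weeks.

Look at your green patches under a dissecting microscope too. Smooth lumps are probably just callus, but tiny leaves or rosettes mean you have buds that won't elongate, a classic pepper problem. Trim off the fluff and brown tissue, and move those to 0.5 to 1 mg/L BA with 1 to 2 mg/L GA3.

Ethylene may also be holding them back, so use vented tape and try about 5 mg/L silver nitrate. Add that, the IAA and the GA3 filter-sterilised after autoclaving.

Finally, some varieties barely regenerate. Compare the BA medium with one using 0.5 to 1 mg/L TDZ instead, about 20 explants each, alongside a variety known to respond if you can get one. If only yours has no buds after four weeks, switch to cotyledonary nodes, which are much more dependable for simple propagation, or change variety.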